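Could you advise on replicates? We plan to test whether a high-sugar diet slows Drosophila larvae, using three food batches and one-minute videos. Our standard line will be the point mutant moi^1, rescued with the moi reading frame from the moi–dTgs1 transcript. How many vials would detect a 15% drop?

That depends on your baseline, whose mutation sits in a molecule with two duties. Altering one can upset the other. In one bacterial kinase, removing phosphorylation sites unexpectedly mimics phosphorylation, probably because the same residues also join subunits.

Your double-duty molecule is the transcript. Although assigned to moi, this allele approximately halves dTgs1, by an unknown mechanism. Your larvae will survive but already be slow, which could hide a dietary effect, and extra vials won't make them healthy.

First rescue with both coding sequences intact, using the tubulin-driven genomic fragment. Check dTgs1 by replicated westerns, and movement against background-matched wild type. Then run a pilot with that stock, and calculate your numbers from its mean and vial-to-vial variation.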